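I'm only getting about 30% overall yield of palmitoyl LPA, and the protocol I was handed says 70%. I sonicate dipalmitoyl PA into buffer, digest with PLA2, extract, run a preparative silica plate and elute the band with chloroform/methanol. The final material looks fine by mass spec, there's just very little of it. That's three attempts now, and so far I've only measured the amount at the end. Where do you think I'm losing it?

My best bet is the extraction, followed closely by elution from the silica. LPA is polar enough that much of it stays in the aqueous layer of a neutral chloroform/methanol extraction, and calcium from the digest can trap it at the interface. Stop the reaction with excess EDTA, acidify to about pH 2 and extract twice with water-saturated butanol, washing the extract with a little water before drying.

Chloroform/methanol alone also releases LPA poorly from silica. Scrape the band promptly and elute three times with chloroform/methanol/water (1:2:0.8). Add chloroform and dilute HCl to reach 2:2:1.8, collect the lower phase and re-extract the upper one.

The third candidate is incomplete digestion, since dipalmitoyl PA forms rigid bilayers at 37 °C and clumps with calcium. If your plates show a strong PA band, sonicate at about 70 °C without calcium, then cool before adding calcium and enzyme. If it still stalls, disperse it with Triton X-100.

To find the loss in one run, assay phosphate after ashing in the starting PA, both extraction layers, the PA band, the eluate and the spent silica, using a phosphate-free buffer. Calculate yield in moles, because complete conversion returns only about 63% by weight. If you kept the old aqueous layers or silica, re-extract those first, as your product may still be there.

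If the aqueous phosphate won't re-extract into butanol and your PLA2 is from bee venom, contaminating phosphatase may be converting LPA to monoglyceride. Check for free phosphate without ashing, against a no-enzyme control. If it is raised, shorten the digestion or use less or purer enzyme.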